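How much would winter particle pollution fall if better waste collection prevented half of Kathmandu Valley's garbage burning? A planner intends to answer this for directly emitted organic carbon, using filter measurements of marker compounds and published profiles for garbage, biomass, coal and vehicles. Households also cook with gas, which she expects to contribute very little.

The avoided carbon is 0.5 × G, where G is garbage carbon. Measured markers are sums of source contributions, so G comes from fitting all sources together, and any shift in G carries proportionally into the benefit.

In Kathmandu Valley winter fits, omitting gas, itself only a percent or two of organic carbon, raises G by roughly half with almost unchanged fit statistics. Which value is truer is unresolved.

Include gas, refit with only gas removed, and calculate both benefits. Report both if the G values differ beyond model uncertainty.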